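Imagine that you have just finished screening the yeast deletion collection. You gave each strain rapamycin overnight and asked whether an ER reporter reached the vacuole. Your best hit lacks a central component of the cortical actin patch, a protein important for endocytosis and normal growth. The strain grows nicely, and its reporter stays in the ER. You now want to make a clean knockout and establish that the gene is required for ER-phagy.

Before you repeat that protocol, ask why this strain is so healthy. Each passage of a sick mutant favors cells with suppressors, and those can restore growth while leaving your phenotype intact. Your remake will lack them, so expect it to be sick. Fresh end3Δ cells die extensively during 16 hours of rapamycin, and other severe patch defects are poorly tolerated too. A bigger flask won't help, because death itself confounds reporter delivery and cleavage.

Start by spotting the parent, the library strain and fresh knockouts at permissive and high temperatures. If only the fresh knockouts are temperature sensitive, suspect suppression and plan from their behavior. That test identifies no mutation, and the evidence for death is qualitative, so count dead cells yourself, early and late in treatment. If they survive, keep the overnight endpoint.

But budget for two changes. First, remove the function acutely. Use an auxin-inducible degron, starting with 250 µM auxin for 90 minutes. For End3, deplete its partner Pan1 as well. For Arp2/3, substitute 250 µM CK-666. Confirm that the protein or its function is gone, then add 200 ng/mL rapamycin.

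Second, read the result early, because acute inhibition can also kill overnight. ER degradation is slow, so score the percentage of Atg11 puncta that colocalize with Atg40 at zero and three hours. Expect controls to roughly triple, and a defect to blunt that rise. Include vehicle controls and auxin-treated cells without the degron.

Now, colocalization tells you only about an early step. For degradation itself, turn to milder mutants in the pathway, such as myo5Δ, which tolerate 16 hours. Divide free GFP by free plus fused GFP, and normalize to wild type. Finally, check bulk autophagy with Pho8Δ60 or GFP-Atg8, so that you can tell a selective defect from general failure.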